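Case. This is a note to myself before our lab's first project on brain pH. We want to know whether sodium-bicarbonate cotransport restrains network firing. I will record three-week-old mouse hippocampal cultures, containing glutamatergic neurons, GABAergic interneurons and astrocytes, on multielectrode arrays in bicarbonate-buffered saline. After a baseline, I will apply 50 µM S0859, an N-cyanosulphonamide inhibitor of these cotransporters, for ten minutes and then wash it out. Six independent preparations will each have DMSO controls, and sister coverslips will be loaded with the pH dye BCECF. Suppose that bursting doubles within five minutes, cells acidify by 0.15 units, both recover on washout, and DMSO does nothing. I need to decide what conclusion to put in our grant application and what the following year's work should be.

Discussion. The tempting conclusion is that cotransport restrains firing, since the drug acidifies cells and bursting rises. That depends on both effects coming from the same target, which I will not have measured. The direction also bothers me. From general physiology, I expect acidification to dampen excitability, so doubled bursting needs an explanation.

Could the intended mechanism supply one? Blocking astrocytic bicarbonate transport could alter extracellular buffering, or interneurons could be especially sensitive to acid. Both are possible, but my dye measurement, taken on separate coverslips without identifying cell types, supports neither in particular.

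Drift and solvent are poor alternatives, given washout and the silent DMSO controls. Cell damage fits badly with prompt recovery. Six preparations make a fluke unlikely, although they would reproduce a second drug action just as faithfully as the first.

Suppose, then, that S0859 acts directly on synapses. At 50 µM, a fairly lipophilic compound could plausibly inhibit GABA-A receptors. My cultures contain interneurons, and disinhibition would produce exactly this fast, reversible bursting. Intense firing itself acidifies neurons, so even the pH change could be a consequence, or simply a parallel effect of genuine transporter block. I also know S0859 to inhibit monocarboxylate transporters, so its selectivity is already doubtful. Receptor block is only my hypothesis, but it explains the observations with fewer special conditions. I think some off-target action is at least as likely as the intended one.

Before committing the year, I will patch neurons and record currents evoked by applied GABA, with and without S0859, in bicarbonate-free HEPES saline with strongly buffered pipette solution. Suppression there would point to an action independent of cotransport. A negative result would clear only that suspect, so the main project will be genetic removal of the candidate cotransporters, asking whether their loss reproduces the bursting and abolishes the drug response. If the response survives, I will pursue the other target.

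The application will say that S0859 reversibly increases bursting and acidifies cells, and that whether cotransport links these effects is the question to be tested.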